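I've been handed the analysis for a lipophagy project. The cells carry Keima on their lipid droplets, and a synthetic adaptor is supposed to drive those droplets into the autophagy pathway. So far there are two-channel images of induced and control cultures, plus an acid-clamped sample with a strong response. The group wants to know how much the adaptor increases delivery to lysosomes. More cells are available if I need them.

My first instinct is to count acidic droplets. But that assumes a delivered droplet is equally detectable in both cultures, and a heavy lipid load can weaken lysosomal acidification. I could lose sensitivity exactly where I expect the effect. Even a perfect pH 4.5 response tells me only that Keima works when I supply the acid.

So above all I need independent evidence of location. I'll image tagged LAMP1 and a neutral lipid stain in their own spectral channels and judge enclosure through the whole stack. LysoTracker can't be a criterion, since it would fade in the same lysosomes.

What is my baseline? It should be an equally expressed adaptor that can't bind LC3, because perilipin-derived targeting can increase storage by itself. I'll segment the summed Keima images, take I560/I440 after background subtraction, and fix a common cutoff at the neutralized cells' 99th percentile. I'll show the distributions so modest shifts survive.

For each condition I then need three fractions above that cutoff: s for enclosed droplets, b for free ones, and p overall. If f is the fraction inside, p = fs + (1 − f)b, so f = (p − b)/(s − b). Should s sink toward b, I'll trust enclosure counts instead. Until I have them, I can claim only acidification.

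I also want a pH 4.5–7.5 calibration to compare acidity around enclosed droplets, with no brightness correction that presumes 4.5. Starving the cells would raise autophagy and acidification together, so that answers nothing here.

Could delivered lipid have left already? I'll measure surface LAMP1 without permeabilizing, and triglyceride in cells and serum-free medium at roughly six hours. Losing TRPML1 or SYT7 should eliminate induced lysosomal secretion. With export, f describes current residence and understates total delivery.

These precautions come largely from artificial tethering and uncalibrated dyes, and the error's size is unknown. Uniformly high s would let me simply threshold.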